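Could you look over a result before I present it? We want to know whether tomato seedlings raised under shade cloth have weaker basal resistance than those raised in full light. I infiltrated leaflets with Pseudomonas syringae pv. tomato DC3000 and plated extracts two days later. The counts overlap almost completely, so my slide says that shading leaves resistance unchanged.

So far, you can claim only equal DC3000 growth. Its coronatine can conceal resistance differences, probably by suppressing salicylic acid defenses. Young and mature Arabidopsis leaves can carry equal wild-type populations although a coronatine-deficient mutant grows better in young ones.

Infiltrate both groups with an existing coronatine-deficient strain and, separately, its parent. Confirm matching starting counts. At 48 hours, calculate shaded minus unshaded mean log₁₀ CFU/cm² per strain, and test the light × strain interaction. A mutant-only gap indicates concealed resistance. Findings vary between labs, so check through independent repeats whether this applies to tomato.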